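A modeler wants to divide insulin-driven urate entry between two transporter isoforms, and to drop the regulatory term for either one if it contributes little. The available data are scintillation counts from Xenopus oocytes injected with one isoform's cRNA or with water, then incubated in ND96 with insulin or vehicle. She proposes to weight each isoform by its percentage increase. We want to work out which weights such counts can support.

Begin with what an oocyte accumulates. In medium m, while uptake is linear, its counts are background plus transporter-mediated uptake. Subtracting water-injected counts for the same medium and treatment leaves basal uptake B(m) or stimulated uptake S(m).

Let g(m) be the fractional gain caused by insulin. Then

S(m) = B(m) × [1 + g(m)].

The gain reflects the whole route from the oocyte's endogenous receptor to the transporter, and external K⁺ suppresses it. At ND96's 2 mM, g can be near zero for an isoform whose uptake could otherwise roughly triple. No rescaling recovers the missing response, so the proposed weights could delete a real regulatory term. New measurements are required.

After expression in ND96, therefore, rinse oocytes into the same recipe with its KCl exchanged for NaCl, making 98 mM NaCl and preserving tonicity. Stay in this medium through 30 minutes of insulin and 60 minutes of uptake at 25°C. Titrate from 50 nM to 1 μM, verify linearity, and run a fully controlled ND96 set beside it. Accept g ≈ 0 only if phospho-Akt shows that signaling occurred.

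Two quantities follow:

F = S/B = 1 + g, and D = S − B = B × g.

Because B also depends on the medium, and differently for each isoform, they need not agree:

D₁/D₂ = (B₁/B₂) × (g₁/g₂).

Algebraically, twice the gain on half the baseline adds exactly the same urate. Report both F and D, but calculate isoform 1's share of the added uptake as D₁/(D₁ + D₂).

That share applies only to the stated medium and expression levels. A K⁺-free bath is unphysiological, and it may affect voltage or the transporter as well as signaling. A response there justifies keeping a candidate regulatory term for influx. Its value in vivo, and any term for efflux, need separate evidence.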